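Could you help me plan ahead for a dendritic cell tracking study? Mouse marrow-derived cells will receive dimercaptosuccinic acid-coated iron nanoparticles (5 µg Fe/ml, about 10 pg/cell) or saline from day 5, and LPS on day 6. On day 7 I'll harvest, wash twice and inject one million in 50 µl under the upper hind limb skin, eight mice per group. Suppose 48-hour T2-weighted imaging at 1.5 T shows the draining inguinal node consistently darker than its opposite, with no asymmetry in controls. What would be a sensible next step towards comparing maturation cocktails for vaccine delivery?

Iron oxide shortens T2 wherever it sits, so a dark node tells you that iron has arrived. Could free particles have drained there on their own? Your million cells carry about 10 µg of iron, so even 1% migrating delivers roughly 100 ng. By comparison, 50 µl of unwashed medium holds at most 250 ng, and two ordinary washes should cut that to around a nanogram or less. That is too little to explain the darkening, and migration of labelled cells is the sensible reading.

I would next turn the signal into a scale. Inject a range of labelled cell doses, say 0.25, 0.5, 1 and 2 million, and measure T2 or the draining-to-opposite node signal ratio at 48 hours. Add a fluorescent cell dye so that you can count arrivals in the excised nodes by flow cytometry. Then choose a dose at which darkening is clear but unsaturated, and compare your cocktails blind against LPS, matching viable cell number and iron per cell. Use the variation among your first eight mice to set group sizes.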